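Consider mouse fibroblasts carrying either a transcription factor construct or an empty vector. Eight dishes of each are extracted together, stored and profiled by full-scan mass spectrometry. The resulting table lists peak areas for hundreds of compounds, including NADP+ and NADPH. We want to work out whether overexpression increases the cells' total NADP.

For each form, signal = amount × surviving fraction × instrument response. Between groups, therefore, observed ratio = true ratio × survival ratio × response ratio. Overexpression can change extract chemistry, so the last two factors need not equal one. Hypothetically, halving the amount while tripling survival reads as a 1.5-fold rise, however many dishes you use.

Related metabolites, such as precursors, can flag this, so inspect them. Settling it requires controlling both factors. Extract fresh cells in cold acidic solvent, neutralize after three minutes, and run calibrated, targeted LC-MS that day. Once spikes show matching recovery, compare (NADP+ + NADPH) / protein.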